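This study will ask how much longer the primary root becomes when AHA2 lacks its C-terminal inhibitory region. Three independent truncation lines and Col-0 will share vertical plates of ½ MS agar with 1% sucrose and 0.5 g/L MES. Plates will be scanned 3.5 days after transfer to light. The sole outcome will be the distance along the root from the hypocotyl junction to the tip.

Choice of medium. Weak buffering changes the answer when root hair length is scored in young seedlings of these genotypes. Acid released by the roots leaves their hairs shorter than wild type on standard plates, the opposite of their ranking on 10 mM MES, so hair studies need both. The outcome here is primary root length, for which standard plates already show the expected gain. One medium is therefore sufficient.

Measurement. Seed will be stratified together, and genotype positions will be rotated among plates. An analyst unaware of genotype will trace each root on calibrated scans. Ungerminated seeds and roots that have grown into the agar will be excluded, with counts given for each line.

Statistics. Length will be modelled with genotype as a fixed effect and plate as a block. Each line will be compared with Col-0 using Dunnett's adjustment, and differences will be given in millimetres with 95% confidence intervals.

The study will go ahead on standard plates, and the root length differences will be read at face value.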